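Two bands on a gel are enough to get a Listeria isolate filed as serotype 1/2b. Yet some strains of other serotypes have gained or lost marker genes and give the same pair. Repeating the PCR repeats the error, and it takes serology or genome comparison to correct it. I take from this that replication can't rescue a shared signature.

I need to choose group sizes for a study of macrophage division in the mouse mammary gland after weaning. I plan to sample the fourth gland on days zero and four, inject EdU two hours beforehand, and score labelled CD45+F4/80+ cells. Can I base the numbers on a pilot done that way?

My pilot would trust one signature in a tissue being rebuilt, and whatever else bears that signature gets counted too. F4/80 is my band pattern, and dendritic cells may be my misfiled strains. I could power the study beautifully for someone else's proliferation.

This probably happens in cold mouse brown fat, where monocyte-derived dendritic cells expand and express F4/80, and cycling transcripts lie mainly in dendritic cells. I don't know that the gland behaves likewise, so the pilot must find out.

After removing eosinophils and monocytes, I'll separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, and record each subset's count and labelled fraction. Group sizes will come from the macrophages' own variance and the smallest rise that I care about, with enough events acquired to measure a low rate.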